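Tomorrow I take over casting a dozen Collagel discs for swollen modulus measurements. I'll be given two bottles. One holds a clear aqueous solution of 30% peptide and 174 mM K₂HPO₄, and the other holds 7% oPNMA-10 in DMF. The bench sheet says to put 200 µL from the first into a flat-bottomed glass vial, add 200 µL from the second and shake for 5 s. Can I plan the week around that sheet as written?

Each modulus reading will come from a gel that cross-links once the two liquids meet and is then dried and swollen. With K₂HPO₄, such gels turn out weaker when the base is combined with the oligomer and the peptide is briefly mixed in at the end. The way to avoid that is to mix peptide and phosphate until clear before introducing oligomer.

My first bottle is already at that stage. It contains all the phosphate together with the peptide, the solution is clear, and the oligomer goes in last. The five-second shake is therefore enough.

Equal volumes will give me 15% peptide and 3.5% oligomer. Twelve discs take 2.4 mL from each bottle, plus a little for pipetting losses. At 20 °C, I can expect the storage modulus to reach 1 kPa in around seven minutes.

After casting, I need two days for drying on the bench, one at 600 mbar and three for washing in phosphate-buffered saline. I'll follow the sheet unchanged and book the rheometer for six days after casting.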